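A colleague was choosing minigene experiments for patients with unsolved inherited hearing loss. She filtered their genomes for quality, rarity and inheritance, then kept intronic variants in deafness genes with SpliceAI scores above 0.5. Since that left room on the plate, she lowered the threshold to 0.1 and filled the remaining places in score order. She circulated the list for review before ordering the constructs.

The list needs a second selection route. Branchpoint variants can score modestly or zero, so even 0.1 can exclude real defects. Take the variants from before score filtering and overlay combined experimental and predicted branchpoint maps. Keep substitutions and deletions hitting a branchpoint or its two upstream bases, ranking whole-motif losses and branchpoint or −2 changes highest. Also mark newly created acceptor dinucleotides between the branchpoint and natural acceptor, including weak ones. Set aside constructs for both groups, and do not let SpliceAI reorder the final list.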